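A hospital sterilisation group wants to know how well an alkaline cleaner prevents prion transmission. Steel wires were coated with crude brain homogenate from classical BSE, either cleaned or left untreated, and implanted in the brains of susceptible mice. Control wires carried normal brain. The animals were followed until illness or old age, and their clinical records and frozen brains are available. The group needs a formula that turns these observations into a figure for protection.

The usual approach counts brains containing protease-resistant prion protein (PrP), and its weakness is that it misses any infection that leaves the brain blot negative. Whether that matters follows from how the counts arise.

Let p be the probability that a mouse becomes infected, and s the probability that an infected mouse gives a positive brain blot. Without false positives, the expected positive fraction is p × s. Writing c for cleaned and u for untreated gives:

Observed risk ratio = (pc / pu) × (sc / su).

The observed ratio therefore reflects the true one when detection is equally good in both arms.

That condition can fail after intravenous exposure to vCJD or BSE blood products, particularly plasma. Some recipients have deposits only in the spinal cord, and others have transmissible disease without detectable abnormal PrP. A treatment that favoured those forms would lower s and look too protective. Such experiments need cord immunohistochemistry and lesion scoring.

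These wires, however, delivered crude classical brain homogenate directly into the brain. That exposure produces conventional disease, and follow-up was long, so s can be taken as close to one in both arms. The second factor drops out, and ordinary scoring is appropriate.

1. Run proteinase K western blots on all brains, including those of survivors, with a known positive sample and the normal-wire controls.
2. Count a positives among n mice with cleaned wires, and b among m with untreated wires.
3. Calculate RR = (a/n) / (b/m), and report protection as 1 − RR.
4. Calculate SE = √(1/a − 1/n + 1/b − 1/m). Approximate 95% limits for RR are exp(ln RR ± 1.96 × SE). Subtract each from one to obtain the limits for protection.
5. Use an exact or score interval instead if positives are few or absent.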